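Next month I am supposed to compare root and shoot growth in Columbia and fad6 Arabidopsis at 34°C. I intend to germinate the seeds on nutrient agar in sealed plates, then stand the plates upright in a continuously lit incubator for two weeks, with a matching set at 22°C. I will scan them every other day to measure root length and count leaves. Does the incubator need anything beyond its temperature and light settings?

Two weeks at 34°C makes me think of humidity. Potted Columbia and fad6 need something like 80% relative humidity to keep growing for weeks above about 32°C, though the case for that is no stronger than anecdote. If these seedlings were in open pots, I would humidify by default, and I wouldn't treat failure in ordinary air as proof of a heat limit.

But mine will be inside sealed plates. Water in the agar keeps the enclosed air close to saturation, so the incubator's humidity setting doesn't determine what the leaves experience. There is also no potting mix to dry out between waterings. A humidifier would add nothing useful, and a comparison with sub-irrigation would have no meaning here.

That leaves my normal plate routine. I'll pour equal volumes, check that the seals are intact, confirm the temperature where the plates stand, and rotate their positions. I'll set the temperature and lights, leave the incubator's humidity alone, and run the comparison as planned.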